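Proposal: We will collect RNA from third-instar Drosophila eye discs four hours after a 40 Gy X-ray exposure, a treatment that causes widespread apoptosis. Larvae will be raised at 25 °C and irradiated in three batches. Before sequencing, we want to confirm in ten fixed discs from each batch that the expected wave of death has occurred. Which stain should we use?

Review: Choosing a marker for its performance in injured tissue is risky when it must also report on undisturbed tissue, where it may miss much of what happens. Anti-cleaved Caspase-3, for instance, can leave normal eye discs misleadingly blank. A claim of low baseline death would call for checking Dcp-1 in your own controls, with an uncertain outcome, as labs' results are mixed.

Your question, however, concerns only the massive response to 40 Gy, and strongly induced death is something Caspase-3 detects well.

Use anti-cleaved Caspase-3 with your standard whole-mount protocol. Fix the discs at the same four-hour point as the RNA collection, take confocal stacks at constant settings, and send a batch for sequencing when its discs show the expected widespread labeling.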